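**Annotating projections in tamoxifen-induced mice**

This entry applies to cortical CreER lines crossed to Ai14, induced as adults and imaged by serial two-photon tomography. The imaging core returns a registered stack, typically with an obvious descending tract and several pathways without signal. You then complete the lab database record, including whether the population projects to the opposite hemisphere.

1. Mark empty pathways "unresolved," because reporters can display bundles yet miss solitary axons. How often is unknown, so test each line.
2. Inject strong Cre-dependent GFP virus unilaterally, so crossing fibers stand out. Give tamoxifen to activate CreER, then allow three to four weeks.
3. Include large injections and several areas, because small samples miss projections.
4. Confirm that green somata are red and correctly located, to establish whose axons you see.
5. Search the opposite cortex as well as the callosum, because branches may appear without a visible crossing.
6. Record sites and sizes, since negatives apply only to those.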